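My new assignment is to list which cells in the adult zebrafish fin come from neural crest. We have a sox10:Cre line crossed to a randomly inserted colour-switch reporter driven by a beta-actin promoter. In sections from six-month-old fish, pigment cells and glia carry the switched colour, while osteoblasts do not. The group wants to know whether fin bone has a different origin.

It may well have, but bright glia tell me nothing about whether an osteoblast can display this transgene. I remember that mouse CAG-CAT-EGFP can leave postnatal olfactory neurons unmarked amid marked cells under either P0-Cre or Wnt1-Cre, whereas ROSA26-lacZ picks up a subset with P0-Cre. That picture varies across labs and may not carry over to fish, so I'll check our line directly.

The most useful cross is our driver to an independent insertion with a different promoter, such as ubi:Switch. I'll also raise germline-recombined carriers of each reporter to six months and count labelled osteoblasts over all marker-positive osteoblasts. Anything far below complete labelling disqualifies that reporter's negative. A ubiquitous Cre induced when sox10:Cre acts will test whether each can switch at that stage.

I'll use antibodies, take thresholds from Cre-negative siblings and sample several rays per fish. If the lines disagree, genomic PCR on sorted unlabelled osteoblasts can reveal recombination without signal. If osteoblasts stay negative with a validated reporter, I can place them outside the traced lineage.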